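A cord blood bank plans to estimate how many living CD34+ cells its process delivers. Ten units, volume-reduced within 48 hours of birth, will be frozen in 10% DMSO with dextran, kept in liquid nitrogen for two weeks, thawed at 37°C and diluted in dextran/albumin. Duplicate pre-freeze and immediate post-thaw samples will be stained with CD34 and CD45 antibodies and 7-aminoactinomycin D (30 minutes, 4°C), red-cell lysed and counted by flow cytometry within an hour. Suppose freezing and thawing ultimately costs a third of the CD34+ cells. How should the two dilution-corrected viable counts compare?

The post-thaw viable count will probably be lower than the pre-freeze count, but by less than a third, so the apparent recovery will exceed the true figure of about 67%.

The reason is that 7-aminoactinomycin D only marks cells whose membranes already leak. Cells ruptured by ice or osmotic stress will be stained or missing from the count. However, freezing also sends cells into apoptosis, and these keep their membranes intact for hours, often dying over the following day. Counted within an hour of thawing, and kept cold for much of it, they will still score as viable. The error does not cancel between samples, because the pre-freeze sample contains far fewer doomed cells, and duplicates simply repeat it.

For illustration, if half of the eventual loss were delayed, the bank would measure about 83% recovery. The actual split cannot be predicted from this design. Adding Annexin V would reveal many of the early apoptotic cells, and colony assays before and after freezing would show how much progenitor function survives.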